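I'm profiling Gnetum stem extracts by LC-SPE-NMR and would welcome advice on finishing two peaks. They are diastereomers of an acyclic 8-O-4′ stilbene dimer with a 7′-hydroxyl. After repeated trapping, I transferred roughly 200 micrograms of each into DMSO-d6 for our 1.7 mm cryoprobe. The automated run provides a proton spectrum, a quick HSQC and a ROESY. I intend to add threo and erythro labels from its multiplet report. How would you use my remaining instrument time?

Spend it on accurate carbon shifts. Whatever the probe, your multiplet report is likely to show about 6 Hz for H-7′/H-8′ in both compounds, because the usual threo/erythro gap disappears for these dimers in DMSO. Longer ROESY runs will not separate them either.

Confirm C-7′ and C-8′ with HSQC and HMBC, then measure both tubes with identical settings. You must resolve a few tenths of a ppm, and a quick HSQC may be too coarse. If direct carbon detection is too slow, narrow the HSQC carbon window and add increments. Your likely threo isomer is the one with both carbons about 0.5–1 ppm further downfield.

Next, trap fresh portions, dry them and dissolve them in acetone-d6. Measure the splitting at H-8′, since H-7′ may couple to the hydroxyl too. Expect threo near 7 Hz and erythro about a hertz smaller. Avoid comparing carbon shifts between the two solvents, as that can reverse your answer. If you lose one isomer or the two tests disagree, call the labels tentative.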